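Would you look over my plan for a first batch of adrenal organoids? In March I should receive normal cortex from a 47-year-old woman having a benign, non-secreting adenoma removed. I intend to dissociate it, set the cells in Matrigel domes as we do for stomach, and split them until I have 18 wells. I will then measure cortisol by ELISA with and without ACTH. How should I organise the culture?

Your ELISA signal will come from cortical cells that survive each split. In Matrigel, primary adult human adrenocortical cells grow adherently and most are lost at passaging. Without matrix, they assemble into passageable organoids that raise their cortisol output with ACTH, so leave out the domes.

Coat 24-well plates with 1.6% Pluronic F-127 in PBS for 2 hours at room temperature, and wash twice with PBS. Digest 2–5 mm³ pieces in 500 µL collagenase I (1,000 U/mL) for 30 minutes at 37°C. Quench with 10% FBS, filter at 70 µm and seed 30,000 cells per well.

Use advanced DMEM/F-12 containing 1× B27, 1× GlutaMAX, 1% penicillin-streptomycin, 100 µg/mL Primocin, 10 mM HEPES, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Starting growth factor doses, in ng/mL, are R-spondin1 500, WNT3A 200, EGF 50, FGF10 100, FGF7 25 and FGF2 50. Incubate at 37°C in 5% CO2, feeding every 3 days for up to 10 days.

Growth slows markedly after about three passages, so fill your 18 wells from suspension cultures by passage three.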